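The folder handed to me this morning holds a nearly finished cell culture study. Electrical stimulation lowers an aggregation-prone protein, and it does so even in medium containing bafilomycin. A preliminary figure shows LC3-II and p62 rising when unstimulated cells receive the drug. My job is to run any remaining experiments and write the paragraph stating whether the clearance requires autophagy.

I am tempted to write "autophagy-independent," but the inhibitor was checked in one condition and relied upon in another. Electrical treatment can strip away most signs of a bafilomycin block. That observation has little independent support, yet I can easily test it here.

I will repeat the experiment with sham and stimulated cultures, each given vehicle or continuous bafilomycin. Timing matters greatly, so every sample comes off at the last pulse, before autophagosomes can pile up again. I will rely on normalized LC3-II, because p62 may barely move.

Provided the sham cultures respond to the drug, I will subtract vehicle from bafilomycin in each condition and divide the stimulated result by the sham result. A reproducible value around one, with continued protein loss, would justify arguing against autophagy.

A clearly lower value means my paragraph must say that inhibition was unverified. It would not prove autophagy either, since damaged cells, inactive drug or fewer new autophagosomes could explain it. I would check viability and lysosomal acidity next.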